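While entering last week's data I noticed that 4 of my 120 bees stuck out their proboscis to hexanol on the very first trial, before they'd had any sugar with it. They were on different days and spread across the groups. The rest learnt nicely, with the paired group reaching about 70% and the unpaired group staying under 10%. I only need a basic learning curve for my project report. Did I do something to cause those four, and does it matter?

No, you didn't do anything wrong. A few bees normally respond to an odour before training, perhaps because they have met something similar while foraging, and 4 out of 120 (3.3%) is entirely ordinary. They were scattered across days and groups, and 70% paired against under 10% unpaired shows clear learning.

Unless your protocol says to exclude spontaneous responders, keep them in and plot the percentage responding on each trial for both groups, with sample sizes in the legend. It's fine for the curves to start just above zero. Excluding them is also common and wouldn't change your conclusion.

In your methods, just add: "Four of 120 bees (3.3%) responded spontaneously to hexanol on the first trial and were retained in the analysis."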